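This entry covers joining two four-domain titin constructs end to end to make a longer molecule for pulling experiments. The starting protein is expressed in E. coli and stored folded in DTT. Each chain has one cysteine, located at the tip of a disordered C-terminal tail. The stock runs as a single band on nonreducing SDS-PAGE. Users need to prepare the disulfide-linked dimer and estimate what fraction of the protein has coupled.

A dimer band appears when the thiols of two chains oxidize to form a bond that survives SDS. Its intensity therefore depends on the oxidant reaching those thiols. Pairs enclosed in an Ig core respond poorly to peroxide unless copper is included, but this cysteine is on an open tail, so the standard procedure applies.

1. Desalt into neutral buffer, because leftover DTT consumes oxidant and reverses coupling.
2. Concentrate the protein, since two chains must meet.
3. Add about half a mole of hydrogen peroxide per mole of thiol, and follow the reaction over time. A large excess can overoxidize thiols. Leave out copper, which adds a needless risk of damage.
4. Block samples with N-ethylmaleimide before running a nonreducing gel, so that bonds cannot form during heating.
5. Divide dimer intensity by dimer plus monomer intensity to estimate the coupled fraction. A reduced lane should show only monomer.
6. Isolate the dimer by size exclusion. Keep TCEP out of all buffers, because it would cleave this exposed link.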